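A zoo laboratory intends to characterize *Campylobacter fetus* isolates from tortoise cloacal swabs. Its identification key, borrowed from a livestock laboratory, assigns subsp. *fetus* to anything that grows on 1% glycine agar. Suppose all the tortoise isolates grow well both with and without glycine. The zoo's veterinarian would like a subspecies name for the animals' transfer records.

**1. Does the key justify the name it gives?**

It does not. In isolates from mammals, subsp. *venerealis*, including biovar intermedius, can grow at 1%, although the evidence is scant. For tortoise isolates, that particular confusion is a risk rather than an established fact. Reptiles also carry subsp. *testudinum*, which a livestock key may omit.

**2. How could the laboratory check what its plates distinguish?**

It could inoculate its own agar, containing 0, 1.0, 1.1, 1.2 and 1.5% glycine, with several genotyped strains of *fetus* and *venerealis*, including intermedius, plus genotyped reptile strains. Each needs duplicate plates, an equal inoculum and a reader unaware of its identity. A cutoff is usable only where growth limits separate reproducibly. For mammalian isolates, growth above 1.1% is the first criterion to try for *fetus*, but it has not been proved better and may not carry over to reptiles.

**3. What should the records say?**

A small panel can miss tolerant strains, and these records will follow the animals. Write "*C. fetus*, subspecies undetermined," and request genetic typing.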